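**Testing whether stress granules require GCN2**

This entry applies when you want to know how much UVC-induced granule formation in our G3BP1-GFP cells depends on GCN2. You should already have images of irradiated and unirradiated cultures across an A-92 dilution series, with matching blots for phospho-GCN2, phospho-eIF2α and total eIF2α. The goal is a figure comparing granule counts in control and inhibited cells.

1. Divide phospho-eIF2α (Ser51) by total eIF2α to judge inhibition. GCN2 Thr899 autophosphorylation can outlast substrate phosphorylation, so relying on it invites overdosing or dismissing an effective drug.

2. Pick the lowest dose that abolishes the UVC-induced increase without raising the ratio in unirradiated cultures, because excess A-92 can itself cause stress.

3. Compare granule counts with vehicle at that dose. Do not escalate to clear them, since some form despite GCN2 depletion.

4. Check the blots and counts against GCN2 knockdown, because results with A-92 vary between labs.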